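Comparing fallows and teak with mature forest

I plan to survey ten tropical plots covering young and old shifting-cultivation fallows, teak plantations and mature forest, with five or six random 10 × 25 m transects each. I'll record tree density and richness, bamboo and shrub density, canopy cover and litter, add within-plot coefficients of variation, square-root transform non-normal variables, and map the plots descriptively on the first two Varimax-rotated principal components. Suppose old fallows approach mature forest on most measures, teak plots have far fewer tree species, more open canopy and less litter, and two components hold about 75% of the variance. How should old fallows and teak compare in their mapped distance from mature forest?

Let's start with what sets distance on the map. Assuming we standardize the variables, plots separate according to how many measures differ and by how much. Teak differs from mature forest in richness, canopy and litter together, and that correlated contrast should load strongly on a leading component. Old fallows differ little on most measures.

Could Varimax manufacture the arrangement? Rotating two retained components orthogonally turns the axes while preserving distances between plots. Standardizing the scores can stretch one direction: if the components held, say, 50% and 25%, the relative stretch would be about 1.4. That could reorder close distances, but hardly a small gap and a large one. The omitted 25% could hide some distinctiveness of old fallows, though it is unlikely to contain most of teak's strong contrast.

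We should also size up the sampling. Five or six transects of 250 square metres give 0.125 to 0.15 hectares per plot. We will miss rare trees, especially in mature forest, and coefficients of variation will be uncertain by roughly a third of their value. This may flatter fallow recovery or jostle the points, but a 20% difference in sampled area cannot explain far fewer species alongside a more open canopy and less litter.

We should therefore see old fallows close to mature forest and teak plots clearly farther away. That reflects real similarity in the measured structure and richness, although it does not establish that old fallows contain the same species.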